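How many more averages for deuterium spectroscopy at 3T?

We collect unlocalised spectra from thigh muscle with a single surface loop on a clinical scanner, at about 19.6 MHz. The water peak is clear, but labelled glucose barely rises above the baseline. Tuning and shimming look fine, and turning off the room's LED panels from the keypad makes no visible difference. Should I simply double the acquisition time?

Try the lighting breaker first, which may be in your technical room. Keypads can leave LED drivers live, so both conditions you tried could carry identical interference. Get facilities' approval and confirm that safety systems and participant monitoring remain available. With a phantom, a closed door and fixed receiver settings, repeatedly record noise with lights on, keypad off and breaker off. Divide each standard deviation by the breaker-off value and square it to get the averaging penalty. Evidence for this comes from one 7T site, so let your measurements decide. If isolation is consistently quieter, use it throughout every acquisition.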